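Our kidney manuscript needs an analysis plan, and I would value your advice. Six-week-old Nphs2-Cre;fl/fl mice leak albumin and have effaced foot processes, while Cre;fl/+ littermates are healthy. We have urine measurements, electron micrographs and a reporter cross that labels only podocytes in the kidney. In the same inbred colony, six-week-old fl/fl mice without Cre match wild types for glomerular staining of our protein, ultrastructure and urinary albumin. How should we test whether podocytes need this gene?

The standard test sets Cre;fl/fl against Cre;fl/+, and its weakness is that an allele impaired by its own insertions can mimic a local knockout. That matters when nobody has looked at protein and phenotype in homozygotes lacking Cre. Yours are normal on both counts, in the relevant tissue, age and strain, so use the standard test.

1. Compare urinary albumin-to-creatinine ratios between the two Cre-positive groups. Use a log scale if the values are skewed, account for sex and litter, and give the effect with a confidence interval.
2. Measure foot process width blind to genotype. Average across glomeruli within each animal, so that your sample size is the number of mice.
3. Present the reporter images to define the recombined cells, and place your existing Cre-negative results beside the main comparison.

If the measurements bear out what you have seen, state that the gene is required in the podocyte lineage for an intact filtration barrier. You do not need a second allele or a rescue line to support that conclusion.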